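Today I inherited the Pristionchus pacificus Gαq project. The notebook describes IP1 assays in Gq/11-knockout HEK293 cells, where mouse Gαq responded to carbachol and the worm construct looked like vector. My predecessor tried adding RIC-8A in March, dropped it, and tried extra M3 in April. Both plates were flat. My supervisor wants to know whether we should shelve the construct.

RIC-8A and extra M3 were never in the same dish. A nematode Gαq can need both at once, perhaps because better folding achieves nothing detectable while coupling stays weak, and vice versa. Those flat plates therefore rule out neither addition. I will transfect 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector per 10 cm dish. Support is slim and varies by lab, so I will rerun the earlier conditions alongside, each with a Gαq-free control, and look for reproducible, dose-dependent IP1 above that control.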